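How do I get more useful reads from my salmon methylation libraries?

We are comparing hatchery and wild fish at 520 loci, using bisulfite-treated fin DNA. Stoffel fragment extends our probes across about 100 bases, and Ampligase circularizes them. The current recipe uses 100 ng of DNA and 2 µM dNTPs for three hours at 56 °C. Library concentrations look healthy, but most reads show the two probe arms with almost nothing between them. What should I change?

**Best answer:** The natural first move is adding dNTPs, since the polymerase seems starved. That can reduce inserts further, because faster synthesis does not necessarily help correct circles outcompete empty or chimeric ones.

Go down to 5–50 nM, whatever Km suggests, and fill for 16 hours at 50 °C. This hasn't held in every lab, so compare 5, 50 and 500 nM at 50 and 53 °C yourself. Judge by sequenced insert fraction and then loci covered, since empties inflate library concentration. Even then, perhaps only half an unbalanced panel will be usable.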